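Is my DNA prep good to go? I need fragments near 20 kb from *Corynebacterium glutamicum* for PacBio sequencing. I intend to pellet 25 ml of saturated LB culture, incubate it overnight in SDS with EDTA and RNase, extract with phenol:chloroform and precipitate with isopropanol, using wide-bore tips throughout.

Best answer: You are relying on mild chemistry alone to get through a resistant barrier. Gentleness preserves only what it releases, and anything still enclosed is thrown out with the debris. This bacterium withstands even prolonged detergent treatment, so expect a watery lysate and little DNA. Falling back on beads can shear it to 2–8 kb.

Add Zymolyase in a mixed-detergent buffer. Its advertised substrate, yeast glucan, is missing here, but the preparation includes protease that may help breach the envelope. Don't substitute purified glucanase.

Use 30 units of Zymolyase 100T in 2 ml containing 2% each of SDS, Triton X-100 and Tween-80, plus 5 mM DTT, 250 mM NaCl, 2 mM EDTA and 1 mg/ml RNase A. Hold at 50°C for 30 minutes and 37°C for 3 hours. Look for a viscous lysate, continue with your extraction, and check for roughly 20 kb on a gel.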